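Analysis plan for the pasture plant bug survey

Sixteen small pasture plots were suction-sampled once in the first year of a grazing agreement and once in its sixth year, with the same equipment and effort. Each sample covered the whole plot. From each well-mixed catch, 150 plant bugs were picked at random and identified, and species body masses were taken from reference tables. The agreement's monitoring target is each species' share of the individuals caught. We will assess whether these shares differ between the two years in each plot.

We will use a standard permutation test. For each plot, we will calculate the Bray–Curtis dissimilarity between the two years' proportions, pool the 300 records, and randomly deal them into two groups of 150. After 9,999 shuffles, the p-value will be (b + 1)/10,000, where b counts shuffled dissimilarities at least as large as the observed one. We will apply a Holm correction across plots.

Pooling causes trouble when its output is subtracted as noise from a partition of biomass change. Shuffles that retain each year's total reproduce any across-the-board decline, which then disappears from the answer. That task calls for a baseline made by halving each sample within its own year.

Our target concerns shares alone, and equal relative abundance is exactly the hypothesis that shuffling tests. If all species fell by the same proportion, finding no change would be correct. We will therefore keep the samples whole.

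Results will describe the composition of the catches, which weather can influence, and will make no claim about total biomass.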